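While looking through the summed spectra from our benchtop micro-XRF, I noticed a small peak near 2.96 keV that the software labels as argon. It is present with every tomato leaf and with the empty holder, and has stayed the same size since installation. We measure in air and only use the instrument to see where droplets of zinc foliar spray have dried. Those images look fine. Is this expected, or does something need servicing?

This is expected, and nothing needs servicing. Air contains about 0.93% argon, and the X-ray beam excites it on the way to the sample, producing the argon K-alpha line at 2.96 keV. A steady peak that also appears with the empty holder is just what an instrument running in air should give.

It has no effect on your droplet images. Zinc K-alpha is at 8.64 keV, far from the argon peak, and a few centimeters of air absorb very little at that energy. Vacuum or helium would suppress the peak, but you would gain almost nothing for zinc, and vacuum would dry and curl fresh leaves.

Two small things are useful to know:

- If the software fits the spectra, leave argon in the fit but exclude it from any reported composition. That stops it from assigning those counts to silver or cadmium, whose L lines fall nearby.
- You may also see a weaker argon K-beta line at 3.19 keV, on the shoulder of the leaf's potassium peak at 3.31 keV. That is normal too.

You can carry on mapping with your current settings.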